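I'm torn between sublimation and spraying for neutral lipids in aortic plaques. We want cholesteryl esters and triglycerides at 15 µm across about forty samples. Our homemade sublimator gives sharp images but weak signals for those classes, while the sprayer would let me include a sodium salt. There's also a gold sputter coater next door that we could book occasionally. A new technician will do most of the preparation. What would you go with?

I'd combine them: spray the sodium salt, then sublimate DHB on top. Cholesteryl esters and triglycerides ionize mainly as alkali adducts, so your weak signals probably reflect too little sodium, plus suppression by phosphatidylcholines. An aqueous salt spray barely moves these lipids, so you should keep your sharp images.

As a starting protocol:

1. Cut 10 µm sections onto ITO slides and desiccate for 20 minutes.
2. Dip in cold 50 mM ammonium formate three times for five seconds to remove competing potassium, then dry. Be gentle, as necrotic cores lift easily, and avoid organic washes.
3. Spray 10 to 20 mM aqueous sodium acetate at about 20 µL/min and 70 °C for eight passes. The tissue should never look wet. Cut back if you see coarse salt crystals.
4. Sublimate DHB to about 0.2 mg/cm². For your technician, fix the matrix load, pressure, temperatures and time, and check the deposit by weighing.
5. In positive mode, tune on sodiated CE 18:2 at m/z 671.6 and TG 52:2 at 881.8. Keep laser energy modest, and don't rely on 369.35, which comes from both cholesterol and its esters.

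Before committing, compare no salt and two salt levels on adjacent spare sections, judging signal and leakage into the lumen. Book one gold session for the same pilot, sputtering roughly 25 to 30 nm over the salt in place of matrix.

Sodium with gold may well give the strongest neutral lipid signals, and takes little operator skill. I'd switch to it if DHB remains weak or you can fit all forty samples into a few bookings, accepting poorer phospholipid coverage. Spraying DHB and sodium together is better if your technician can't get reproducible sublimation, but holding 15 µm is harder because organic solvent spreads these lipids.

Randomize samples across batches, with a section of one reference plaque on every slide, and image promptly because unsaturated esters oxidize in air.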